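In mature, colonised Garnica coffee roots extracted with the Zymo Quick-DNA Fecal/Soil kit, DNA gives the expected PCR band for arbuscular mycorrhizal fungi despite absorbance ratios near 1.1 (A260/280) and 0.3 (A260/230). Rejecting these extracts on purity ratios discards usable DNA. A possible explanation is that the contaminants inhibit little once diluted.

Extract 250 mg of ground root with this kit, including its inhibitor-removal filter. One workable PCR uses 2 µL of extract, diluted to 20 ng/µL by absorbance, in a 25 µL Taq reaction with 1 µM each of primers AMV4.5NF and AMDGR. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

At that input, CTAB/phenol–chloroform extracts fail despite slightly better ratios, even with 2% polyvinylpyrrolidone. They may contain inhibitors, or inflated absorbance readings may lead to over-dilution.

Before discarding any low-ratio extract, run it undiluted and at 1:10, 1:50 and 1:250, each with and without a spike of amplifiable target DNA. Include spike-only and no-template controls, which must be positive and blank respectively.

1. If an unspiked reaction gives a band near 300 bp, keep the extract and use that dilution. Sequence one band to confirm its identity.
2. If none does and the extract suppresses the spike, clean it up or re-extract. Try further dilution first only if 1:250 still suppresses the spike.
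3. If only spiked reactions amplify, with no suppression even undiluted, target is scarce or absent. Check root colonisation and re-extract.

Replacing a failed CTAB extract is sound, and switching to the kit restores the band in these roots. Extracts with good ratios can go straight to PCR.

When a facility requires set ratios, poor extracts need cleanup or replacement regardless of PCR. To re-extract, grind the roots in a mortar with liquid nitrogen. Add 2.3 mL Tris-EDTA buffer, 6 µL proteinase K (20 mg/mL) and 30 µL β-mercaptoethanol. Incubate at 56 °C for 60 minutes and 65 °C for 30 minutes. Spin at 10,000 × g for 1 minute and use the supernatant in place of the kit's BashingBead buffer step. This complete procedure raises the ratios to about 1.9 and 1.6, but roughly doubles extraction time, with no established gain in detection.

Success with low-ratio extracts isn't established for other coffee varieties, other phenolic-rich roots, weakly colonised roots, or other kits, Taq mixes and targets. Quantitative PCR and community sequencing need their own validation. For presence-or-absence PCR, run the dilution trial and keep whatever amplifies.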